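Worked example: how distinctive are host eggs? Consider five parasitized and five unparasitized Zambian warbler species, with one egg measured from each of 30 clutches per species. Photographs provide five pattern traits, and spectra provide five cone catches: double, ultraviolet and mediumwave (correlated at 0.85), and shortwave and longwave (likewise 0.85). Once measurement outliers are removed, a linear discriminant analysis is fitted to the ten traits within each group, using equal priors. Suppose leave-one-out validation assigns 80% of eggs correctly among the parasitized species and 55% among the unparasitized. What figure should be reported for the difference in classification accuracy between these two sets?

First check that the two accuracies are comparable. Each set has five species and equal priors, so chance performance is 20% in both. Each uses the same ten traits and about 150 eggs. Because every egg comes from a different clutch, leaving one out does not leave a sibling in the training data to inflate the score.

The correlations among cone catches might seem to call for a correction, since ten correlated traits carry less information than ten independent ones. That would matter if we were adding up information trait by trait. Linear discriminant analysis, however, uses the covariance matrix and so already allows for the overlap. Correlations of 0.85 can make individual coefficients hard to interpret, but with this many eggs they do not prevent stable classification. Leave-one-out validation then measures performance with those correlations present, so no adjustment is needed.

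The difference is 80% minus 55%. Treating the assignments as approximately independent gives a rough standard error of 5 percentage points and a rough 95% interval of 15 to 35 points. That interval describes these ten species, rather than parasitized and unparasitized warblers in general.

Report that classification accuracy is **25 percentage points higher among the parasitized species**, at 80% versus 55%.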